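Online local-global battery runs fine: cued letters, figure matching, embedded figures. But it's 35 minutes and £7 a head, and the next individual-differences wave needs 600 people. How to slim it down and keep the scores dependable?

I'd drop cued letters first and aim for about 20 minutes. That is £4 a head, saving £1,800 before platform fees.

Response time bias at an instructed level can have excellent split-half reliability yet retest at only 0.3 to 0.4, probably because temporary states affect the whole session. Extra trials won't fix that. If it is central to your question, average across days and drop another task, since matching measures something different.

Figure matching preference often survives shortening well and retests around 0.7. Interleave about 32 free-choice trials with 32 that have one correct match. Median correct local minus global response time on the latter may be similarly stable, though that is less certain. Don't discard it for a low split-half, which is imprecise with so few trials.

For preference and embedded figures, rescore the first quarter, half and three quarters of your existing trials, and calculate split-half reliability over many random splits with Spearman-Brown correction. Early trials best mimic a shorter session. Keep the shortest version that gives about 0.8, or at least 0.7. Halving a task takes 0.90 to 0.82, but 0.70 to 0.54. For embedded figures, keep items with good item-total correlations across a range of difficulty, and check the selection in held-out participants.

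Trim instructions and breaks too, but keep brief practice with feedback and a fixed task order. Run the first 60 to 100 people twice, a week apart (£240 to £400 extra), and check duration and retest reliability before releasing the rest. If the scores need more trials, the same £2,400 buys 480 people at 25 minutes.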